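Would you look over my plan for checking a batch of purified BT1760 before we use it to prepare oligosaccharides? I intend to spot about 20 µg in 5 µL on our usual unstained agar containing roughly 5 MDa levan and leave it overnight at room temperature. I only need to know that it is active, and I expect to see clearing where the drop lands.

Looking for clearing is right for this job. It becomes a poor sole criterion when you screen expressing E. coli cultures, because active clones can produce just a turbid halo. You are applying about 20 µg of purified BT1760, and that dose of active enzyme gives a clear centre overnight.

Make the plate with LB agar and 5 g/L of your levan, dialysed to remove small sugars. There are no cells to induce, so you do not need IPTG. Mark two well-separated positions, put your 5 µL of enzyme on one, and put 5 µL of its storage buffer on the other. Let the drops soak in and leave the plate at room temperature until morning.

Look for a clear centre at the enzyme position and none at the buffer position. A turbid border is normal and does not count against the batch. If the centre fails to clear, set the batch aside while you check its concentration and measure initial reducing-sugar release.

Should you also want to see the products before your preparation, take small plugs from the centre, the border, distant agar and the buffer spot. Melt them at 100°C and place 0.5 µL of each on a silica thin-layer plate, with levan, fructose, sucrose, 1-kestose and nystose as standards. Working in a fume hood, run it twice in chloroform, methanol and water mixed 90:65:15 by volume. Dip it in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then give it 10 minutes at 120°C. Undigested levan sits at the origin, and endo-cleavage appears as a ladder missing from the distant and buffer samples.

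For the question you are asking, go ahead as planned and accept the batch as active when its spot has a clear centre.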